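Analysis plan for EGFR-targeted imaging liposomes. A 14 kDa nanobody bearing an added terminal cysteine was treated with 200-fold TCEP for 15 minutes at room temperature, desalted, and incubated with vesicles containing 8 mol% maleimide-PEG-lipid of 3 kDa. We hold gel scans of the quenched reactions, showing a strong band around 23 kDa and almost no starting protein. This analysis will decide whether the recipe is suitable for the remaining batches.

The usual first calculation is coupling efficiency, conjugated / (conjugated + free). It would pass this recipe, because it counts a protein as a success however many lipids it carries. We will therefore also estimate anchors per protein as (conjugate mass − nanobody mass) / PEG-lipid mass. Here, (23 − 14) / 3 gives three, suggesting that TCEP opened the buried disulfide and supplied two extra thiols.

We will repeat the 200-fold reduction for 5 minutes at room temperature and for 15 minutes on ice, desalting immediately. Each preparation will be coupled at our intended loading to 8 mol% maleimide liposomes and to liposomes with 4 mol% each of maleimide- and methoxy-PEG-lipid. The original recipe will serve as the harsh reference.

Quenched, undialyzed samples will run beside free nanobody. We will select conditions giving both high efficiency and a high share of conjugate near 17 kDa. A move from 23 to 17 kDa with gentler treatment will support over-reduction. Gel counts are inferences, so any exact count will require mass spectrometry, and binding will be tested separately.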